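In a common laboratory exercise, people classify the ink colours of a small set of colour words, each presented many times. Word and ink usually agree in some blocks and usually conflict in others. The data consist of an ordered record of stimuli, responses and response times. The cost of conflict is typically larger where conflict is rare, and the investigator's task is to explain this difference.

Begin with each word's own history. Seeing a word retrieves the response last made to it, which saves time if the same response is due. Since that episode often lies several trials back, adjusting for the previous trial leaves much of its influence intact and can exaggerate the case for control or cumulative learning.

For k colours and congruent proportion p, the chance of a match on congruent trials exceeds that on incongruent trials by g = p − (1 − p)/(k − 1). With three colours, raising p from one third to two thirds raises g from zero to one half. Half the matching benefit then appears as a block difference in interference.

1. Working from the complete record, trace each word to its latest occurrence for that participant and block, ignoring colour and lag.
2. Score `match` as +0.5 where the old response equals the required one, and −0.5 elsewhere.
3. Assign ±0.5 congruency codes to the current trial (`cong`), its predecessor (`prev_cong`) and the traced occurrence (`last_cong`).
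4. Keep trials only when all three exist and were answered correctly.
5. Check for moderation by block position. If it is present and order was counterbalanced, treat first blocks separately.
6. Estimate `cong * block_type` in a multilevel model. Follow that estimate and its confidence interval as `cong * prev_cong`, `match` and `cong * last_cong` are each added alone to the same data.
7. Enter both retrieval terms, `match` and `cong * last_cong`, and compare fit after deleting each. Separation is imperfect because two congruent presentations of a word always share a response.

An interaction that vanishes needs no explanation beyond the latest episode. One that persists may reflect either control or contingency learning. The evidence is limited and inconsistent, so confirm in your data that the shrinkage approximates the matching benefit multiplied by the difference in g.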